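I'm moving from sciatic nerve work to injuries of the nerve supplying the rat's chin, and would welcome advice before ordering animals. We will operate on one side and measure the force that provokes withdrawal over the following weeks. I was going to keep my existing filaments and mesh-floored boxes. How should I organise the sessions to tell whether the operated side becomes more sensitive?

Change three things from your paw routine.

First, replace the boxes with hand feeding in the home cage, because an unoccupied rat chases the filament. Allow about 12 days for each animal to learn to stay upright, eating biscuit from your fingers. With ethical approval, withhold food overnight before sessions, and skip the day after surgery.

Second, buy stiffer filaments. Expect thresholds near 16–32 g during eating, beyond a paw set's 15 g limit. Work through 1.6, 2, 4, 8, 15, 26, 33 and 40 g, entering at 8 g and pressing away from the midline until the fibre bends. Descend after a sharp withdrawal and ascend otherwise, for six responses around threshold. Calculate 10^(X + kδ), with X the log10 final force, δ equal to 0.20 and k from Dixon's table. Record complete nonresponders as 40 g, flagged.

Third, include shams and three preoperative sessions. The unoperated side can become less responsive, producing asymmetry without any hypersensitivity. Only one laboratory's experience supports this, so examine each side's own time course before comparing them.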